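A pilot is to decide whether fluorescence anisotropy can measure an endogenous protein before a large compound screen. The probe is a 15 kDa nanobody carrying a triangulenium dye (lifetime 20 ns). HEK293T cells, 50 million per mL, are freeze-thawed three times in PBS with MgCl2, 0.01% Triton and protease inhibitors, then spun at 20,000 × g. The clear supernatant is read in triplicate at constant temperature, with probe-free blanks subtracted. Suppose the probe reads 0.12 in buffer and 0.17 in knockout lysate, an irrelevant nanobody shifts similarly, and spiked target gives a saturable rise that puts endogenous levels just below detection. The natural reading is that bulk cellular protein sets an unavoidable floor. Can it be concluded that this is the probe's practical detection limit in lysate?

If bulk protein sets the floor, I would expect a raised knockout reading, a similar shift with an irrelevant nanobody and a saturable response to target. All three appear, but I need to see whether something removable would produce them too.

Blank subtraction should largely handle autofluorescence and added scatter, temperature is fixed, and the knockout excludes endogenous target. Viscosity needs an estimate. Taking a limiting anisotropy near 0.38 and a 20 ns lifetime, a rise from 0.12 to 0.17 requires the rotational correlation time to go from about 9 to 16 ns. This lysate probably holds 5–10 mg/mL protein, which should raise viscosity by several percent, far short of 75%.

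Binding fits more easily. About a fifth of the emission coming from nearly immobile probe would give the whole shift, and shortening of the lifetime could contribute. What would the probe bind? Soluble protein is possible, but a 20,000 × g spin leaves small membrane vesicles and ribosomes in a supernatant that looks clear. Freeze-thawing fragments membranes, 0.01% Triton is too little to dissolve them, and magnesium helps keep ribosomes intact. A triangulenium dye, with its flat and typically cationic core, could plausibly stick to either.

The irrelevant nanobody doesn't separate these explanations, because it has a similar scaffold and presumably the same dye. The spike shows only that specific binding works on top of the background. Before choosing a remedy, I should ask what else the cells released that this preparation never removes. Fifty million cells per mL bring roughly 0.5–1 mg/mL RNA, plus whatever DNA escapes the damaged nuclei, and no nuclease was added. Dissolved nucleic acids leave a supernatant perfectly clear, and some would survive even a harder spin. Long strands can raise viscosity far more than the same mass of globular protein, so my estimate left them out unfairly. They are also polyanions, natural partners for a flat cationic dye. Either effect would slow both nanobodies alike, with or without target.

That makes DNA and RNA my first suspect, although these readings cannot tell me the mechanism or how much of the offset they explain. Digestion tests them directly, and the magnesium it needs is already present.

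I cannot yet call this the practical detection limit. I would treat the lysate with a Benzonase-type nuclease for 90 minutes at 37 °C, spin as before, and repeat the knockout baseline and spike titration beside an aliquot incubated without enzyme. I would also blot to confirm that the target survives the incubation. With endogenous levels so close to detection, the decision on the screen should rest on the digested lysate.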